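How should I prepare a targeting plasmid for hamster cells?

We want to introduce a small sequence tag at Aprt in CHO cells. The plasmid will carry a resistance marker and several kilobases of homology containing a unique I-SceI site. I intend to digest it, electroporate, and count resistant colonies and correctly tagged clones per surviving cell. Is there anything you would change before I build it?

Start with uncut donor and express I-SceI in the cells. At HPRT in electroporated human HT1080 cells, digesting beforehand yields about a third as many resistant colonies and few or no targeted clones. That advantage is unproven in CHO, so include one digested sample and compare verified tagged clones per viable cell. Build the site roughly 0.5 to 1.2 kb from your tag, since closer edits are often lost in HT1080. For your main samples, electroporate 10 micrograms of circular donor plus 12.6 to 13.3 micrograms of nuclear-localized I-SceI plasmid in 0.8 mL.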